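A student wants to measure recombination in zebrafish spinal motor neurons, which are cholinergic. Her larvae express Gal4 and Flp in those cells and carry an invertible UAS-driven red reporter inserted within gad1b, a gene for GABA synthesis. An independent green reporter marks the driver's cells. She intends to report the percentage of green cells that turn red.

Question 1. What should she predict?

She may see almost no red cells. In flies, UAS reporters can stay dark within genes for transmitters the cell does not use, possibly through locus silencing. Whether fish behave likewise needs testing.

Question 2. Would darkness mean the line is faulty?

No. She should first try it with Flp and a pan-neuronal driver, and check her motor neuron driver with a proven reporter.

Question 3. If both controls work, does zero red mean zero inversion?

No. Labelling gives a lower bound. Orientation-specific PCR on sorted green cells tests inversion directly.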